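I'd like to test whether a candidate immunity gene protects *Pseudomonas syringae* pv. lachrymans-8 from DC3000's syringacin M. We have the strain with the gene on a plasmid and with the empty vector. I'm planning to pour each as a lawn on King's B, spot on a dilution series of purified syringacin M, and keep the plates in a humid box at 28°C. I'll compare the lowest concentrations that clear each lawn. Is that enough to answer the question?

Yes, it is. These strains need special handling when they compete as live cells on filter discs. There, continuously moist cultures miss the bacteriocin's effect, and you would dry and regrow them together, alongside a deletion-mutant mixture. You are applying purified protein, which inhibits sensitive cells in an ordinary overlay, so the humid box is no obstacle.

Grow the two plasmid-bearing strains under the same selection and match their densities. Seed them into soft agar containing 1 mM CaCl₂, as calcium strengthens the purified protein's activity. Apply equal volumes from one dilution series to both lawns, with a spot of storage buffer on each. Repeat with independent cultures.

After overnight incubation, check that the empty-vector lawn is inhibited by the protein and unaffected by buffer. Also make sure the lawns grew similarly away from the spots, since unequal growth can shift an endpoint.

Go ahead with the standard overlay, and score the gene as protective if its lawn consistently withstands concentrations that clear the empty-vector lawn.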